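# Correlating a scarce protein with a membrane marker in STED microscopy

In stimulated emission depletion (STED) super-resolution imaging of the yeast *Hansenula polymorpha*, a membrane marker gives a clear organelle outline while its scarce binding partner gives a weak, sparse signal. Labelled through the dye-binding HaloTag, the marker Pex3 outlines peroxisomes as rings. Given the same tag in a separate strain, the autophagy receptor Atg30 is very faint and stays sparse even when its level rises. Its general location is still visible.

Recording both channels by STED is therefore not automatically the best way to correlate them. Seeing where a protein sits takes less signal than measuring how its intensity varies along a membrane. Independent noise pulls a correlation towards zero, so a change in abundance can look like a change in colocalisation.

The likely reason for the sparseness is that each small STED spot contains too few molecules. However, the tag or dye may label this protein poorly, or the dots may be real clusters.

A workable approach is to choose the tag and imaging mode separately for each channel:

- Use HaloTag rather than SNAP-tag on the membrane marker, since it labels Pex3 more densely. Image it by STED with a silicon rhodamine dye.
- Tag the scarce partner with GFP and record it simultaneously in confocal mode.
- Fit a circle to each STED ring and sample both channels along it. A band twice as wide for GFP accommodates its lower resolution.
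- Smooth the profiles with a moving average, calculate Pearson's r per organelle, and report it alongside partner intensity.

This measures co-distribution only at confocal resolution. In glucose-grown cells, Atg30-GFP is sometimes barely detectable and the peroxisomes are too small for confocal imaging to resolve, so a near-zero r there does not show independence. Whether this approach is more accurate than dual STED, or carries over to other scarce proteins and organisms, isn't established.

Before relying on a STED profile of your partner, image the same fixed cells twice at the lowest expression you need and compare the two profiles along each ring. A profile that does not repeat is too noisy to correlate, although one that repeats may still be incompletely labelled.

Dual STED remains reasonable when both proteins label densely or when you need only a general location. It also reveals tiny membrane spots of the mostly cytosolic protein Pex19 that confocal GFP misses. For correlating a faint, sparse partner, start with HaloTag and STED for the membrane and confocal GFP for the partner.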